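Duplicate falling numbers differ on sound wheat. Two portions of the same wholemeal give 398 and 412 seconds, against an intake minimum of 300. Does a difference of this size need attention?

No, that is normal variation. The 14 second gap is about 3.5% of the mean, inside the 5% commonly used as a working limit for duplicates. Report the average of 405 seconds and pass the wheat on falling number, with no need for a third test.

At around 400 seconds there is very little α-amylase activity, so small differences mostly reflect weighing, shaking and how the starch paste forms. Both readings are also about 100 seconds clear of your minimum.

For future loads, a repeat is worthwhile in these cases:

- If duplicates differ by more than your procedure allows, remix the meal and run another pair, checking that no dry meal remains at the bottom of the tubes after shaking.
- If the mean is within about 20–30 seconds of 300, grind a fresh, representative sample of about 300 g, because a few sprouted kernels can change the decision.
- If the same position on a twin-tube instrument is consistently lower, check its stirrer and whether that tube waits longer between shaking and immersion.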